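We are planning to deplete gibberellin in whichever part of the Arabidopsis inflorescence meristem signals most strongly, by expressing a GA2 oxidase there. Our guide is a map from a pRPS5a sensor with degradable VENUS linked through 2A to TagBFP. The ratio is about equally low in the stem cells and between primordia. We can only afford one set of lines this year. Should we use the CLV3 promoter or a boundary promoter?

Ranking regions by raw ratio is the usual way to choose, but it flatters the stem cells. Even without a degron, pRPS5a-driven VENUS-2A-TagBFP reads low at the center. Before cloning, image that degron-free line alongside your sensor. Normalize each control meristem to its peripheral median, average aligned positions across plants, and divide your sensor map by this baseline. The adjustment is reasoned rather than validated, and assumes equal proportional bias in both lines. Then rank the regions again. If the central dip shrinks while the dip between primordia persists, choose the boundary promoter.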